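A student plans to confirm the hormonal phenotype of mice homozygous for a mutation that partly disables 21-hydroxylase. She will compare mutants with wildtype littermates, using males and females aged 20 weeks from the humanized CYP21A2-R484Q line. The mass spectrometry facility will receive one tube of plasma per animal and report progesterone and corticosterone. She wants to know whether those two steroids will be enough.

The tubes contain plasma, which settles the choice.

1. When can a conventional marker miss this deficiency?

It can happen in mouse urine, where tetrahydrocorticosterone can be undetectable even in wildtype males. A tetrahydroprogesterone with three extra hydroxyls is preferred there.

2. Does that affect her samples?

It does not. Circulating progesterone and corticosterone distinguish the genotypes in both sexes at 20 weeks.

3. How should she proceed?

She should order both steroids as planned and compare within each sex, expecting higher progesterone and lower corticosterone in mutants.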